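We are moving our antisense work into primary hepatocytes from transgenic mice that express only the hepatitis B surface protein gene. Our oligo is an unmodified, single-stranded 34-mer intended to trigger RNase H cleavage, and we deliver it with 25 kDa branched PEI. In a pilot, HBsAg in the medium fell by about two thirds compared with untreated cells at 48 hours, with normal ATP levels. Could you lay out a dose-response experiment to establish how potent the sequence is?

Build the experiment around a non-targeting 34-mer in the same PEI. In hepatoma cells, branched PEI loaded with DNA of this length can lower secreted HBsAg by roughly half without targeting or toxicity. Much of your pilot's drop could therefore be unrelated to sequence. The evidence is narrow and may not carry over to your mouse cells, so let this control tell you.

1. Match the control in length, strandedness and backbone, and prepare it at the same PEI-to-DNA mass ratio. If it suppresses HBsAg, keep it. Rescrambling is unlikely to help, because unrelated sequences share the activity.

2. Run it beside the antisense complex at every dose, with untreated wells on each plate. Do not substitute PEI alone, uncomplexed oligo or a plasmid complex, since all can look clean while the short-DNA complex suppresses. The background can be nearly flat across doses, so the low doses need controls too.

3. At 48 hours, measure HBsAg and viability, and harvest RNA. Repeat with independent hepatocyte preparations.

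4. At each dose, calculate 1 − T/C, where T is HBsAg with antisense and C is HBsAg with the matched control. For illustration, if T is one third of untreated and C is one half, the sequence achieves 33% knockdown rather than 67%. Fit potency to these corrected values. The correction assumes that the two effects multiply, so also plot both curves against untreated cells.

5. Quantify the surface protein transcript. RNase H cleavage should reduce it relative to the matched control. Normal ATP says nothing about specificity.

6. Repeat both oligos with a non-PEI reagent, checking entry with a fluorescent oligo. If its control stays near untreated values, use that reagent from then on.

Credit the sequence if it beats its control, lowers the RNA and works in both carriers. If only secreted antigen falls, and only with PEI, the complex is the likely cause.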